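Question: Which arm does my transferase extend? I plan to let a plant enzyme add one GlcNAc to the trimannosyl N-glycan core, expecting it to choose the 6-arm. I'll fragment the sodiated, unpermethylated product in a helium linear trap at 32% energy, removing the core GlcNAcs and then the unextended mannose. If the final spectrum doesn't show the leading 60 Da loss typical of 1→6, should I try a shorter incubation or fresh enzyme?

Best answer: Between your enzyme and your readout sit two cleavages that manufacture the ion you measure. When an assay builds its own analyte, the building steps can shape the signal, and their contribution is easily credited to the biology.

If your enzyme does extend the 6-arm, the mannose you remove last is the 3-arm. Ions made that way lose 60, 90 and 120 Da at about 4:6:1, instead of the familiar 5:3.5:1. Nobody knows why. A perfectly selective enzyme would thus appear sloppy, or seem to prefer the 3-arm, however you changed the incubation.

Keep the same product and swap the cuts, taking the mannose from the intact glycan before the core. Extension on the 6-arm should now give about 5:3.5:1. A leading 90 Da loss establishes 1→3 only at fivefold or more over each of the other two. Support for the shift is limited to one standard on one instrument, so confirm it with a known glycan, and then judge each spectrum against the pattern for its own cleavage order.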